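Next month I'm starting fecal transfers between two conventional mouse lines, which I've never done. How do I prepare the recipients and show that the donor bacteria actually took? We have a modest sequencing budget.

I'd deplete the recipients with a short antibiotic course, gavage donor material three times, and confirm transfer by 16S sequencing. First sequence a few cages of each line, because you can only track transfer if their communities differ.

With the procedures on your animal protocol, this is a reasonable starting plan:

- Collect baseline pellets, then give ampicillin and neomycin at 1 g/L each plus vancomycin at 0.5 g/L in drinking water for seven days. Replace it every two to three days and weigh the mice daily. Skip metronidazole, whose taste discourages drinking.
- Switch to plain water and clean cages 48 hours before transfer, so residual drug doesn't kill the inoculum.
- Pool fresh pellets from several donors at about 100 mg/mL in reduced PBS with 0.05% cysteine. Homogenize, pass through a 70 micron strainer, and dose within 15 to 30 minutes to protect anaerobes. Save an aliquot each time.
- Gavage 150 to 200 microliters on three alternate days, and add soiled donor bedding. Practice gavage with your veterinary staff beforehand.
- Include controls given antibiotics followed by their own line's feces, to separate donor effects from recovery. Aim for at least four cages per group, since the cage is your replicate.

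Freeze pellets at baseline, after antibiotics, and at one, two and four weeks after the last dose. Check depletion by 16S qPCR, looking for a drop of at least a hundredfold. To save money, sequence only baseline and week four from two mice per cage, plus inocula and an extraction blank, which is about 36 samples for one direction. Success means recipients move closer to the donor than controls do by Bray-Curtis distance, and retain donor sequence variants absent from baseline and controls. Expect partial replacement.

If antibiotics would confound your phenotype, polyethylene glycol lavage is an alternative. Cohousing females from weaning is easier but mixes both communities, while cross-fostering newborns gives durable transfer if you can time the litters.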